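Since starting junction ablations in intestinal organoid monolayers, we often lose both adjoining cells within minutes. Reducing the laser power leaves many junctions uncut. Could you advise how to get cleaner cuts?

My best bet is that you're rupturing the membranes because the energy is spread too widely or delivered at the wrong depth. These cells are tall, so aim at the apical junctional belt, ideally using a ZO-1, actin or myosin marker, and refocus before every shot. Use a single point or a line under 1 µm at the junction's midpoint, with one pass. Check that the ablation and imaging foci coincide by marking a fluorescent slide.

The next suspect is the light path. Firing through thick Matrigel or a filter blurs the focus and makes the threshold erratic. Use a thin coating on #1.5 glass and a high-NA water objective, with the correction collar adjusted.

To separate these, try about ten junctions at each of four powers, with propidium iodide in the medium, and check survival at fifteen minutes. A good cut shows vertex recoil without a bubble or dye entry. If success varies with gel thickness, fix the optics. Also check the apparent failures, since fluorescence returning along an intact junction means bleaching, while a persistent gap without recoil may mean low tension.

If no setting works, try several weaker pulses or borrow a femtosecond near-infrared system, which confines damage better than UV. Accepting some uncut junctions is better than killing cells, provided you report both rates.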